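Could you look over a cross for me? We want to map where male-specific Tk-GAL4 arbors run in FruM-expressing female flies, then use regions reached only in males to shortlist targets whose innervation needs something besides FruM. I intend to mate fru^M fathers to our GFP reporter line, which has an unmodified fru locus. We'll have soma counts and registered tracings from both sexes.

Change the mothers first, by building fru^4-40 into the reporter line and recombining third-chromosome transgenes as needed. Your present cross gives fru^M/+ daughters, whose labeled set is incomplete, so your shortlist could include regions that FruM is perfectly able to supply. Females carrying fru^M over that deficiency match males in cell number and main projection volumes.

Keep fru^M/+ females separate, and include females without fru^M alongside +/+, +/fru^4-40 and fru^M/fru^4-40 males. Label them all alike. If you need a recombinase, Otd-nls:FLPo works. The fru^FLP insertion behaves as a hypomorph, though only male counts of these cells support that.

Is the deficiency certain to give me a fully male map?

No. It works for the number and main projection volumes of these neurons, although nobody knows why the second allele matters. That doesn't guarantee every fine branch or partner cell, and doublesex stays female. For partner neurons, compare both female genotypes with males afresh. Draw your shortlist from the comparison of males with fru^M/fru^4-40 females.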